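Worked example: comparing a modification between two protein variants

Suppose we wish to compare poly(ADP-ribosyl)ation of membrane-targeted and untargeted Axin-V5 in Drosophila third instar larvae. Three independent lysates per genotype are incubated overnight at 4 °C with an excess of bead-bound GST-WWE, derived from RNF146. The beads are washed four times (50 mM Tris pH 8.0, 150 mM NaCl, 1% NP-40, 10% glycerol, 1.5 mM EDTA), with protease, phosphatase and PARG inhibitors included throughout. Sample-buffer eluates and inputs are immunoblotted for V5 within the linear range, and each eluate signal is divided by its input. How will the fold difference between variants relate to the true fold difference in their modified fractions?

A WWE pull-down relies on the target being soluble, keeping its polymer, and being captured through its own modification. Axin is a good fit, since it is a natural RNF146 substrate and its chains contain the iso-ADP-ribose unit that WWE recognises. Your PARG inhibitor protects those chains, and excess beads with overnight binding reduce differences in capture due to chain length. A simple membrane anchor should also be solubilised by ordinary detergent lysis.

Unmodified Axin could stick to the beads or GST, adding a background that compresses the difference. For illustration, true modified fractions of 15% and 5% would read as about twofold rather than threefold if 5% of unmodified protein also stuck. Background therefore has to approach the weaker specific signal to matter much. After four washes in 1% NP-40 and 150 mM salt, that is unlikely unless one variant is barely modified. A binding-defective WWE mutant would measure this floor if one signal is very faint.

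Axin also self-associates through its DIX domain, so modified molecules might bring unmodified partners with them. To distort the comparison, those partners would have to survive washing and differ substantially in number between variants. DIX contacts are weak and reversible, so dilution and repeated washing should remove most of them, even if Axin was more clustered at the membrane.

You should therefore expect the fold difference in eluate-to-input ratios to approximate the true fold difference in poly(ADP-ribosyl)ated fractions. Dividing by input corrects for unequal abundance, and the shared recovery efficiency cancels between variants. The individual ratios are not absolute modified fractions, and because you detect V5, they count captured Axin molecules rather than the amount of polymer on each.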